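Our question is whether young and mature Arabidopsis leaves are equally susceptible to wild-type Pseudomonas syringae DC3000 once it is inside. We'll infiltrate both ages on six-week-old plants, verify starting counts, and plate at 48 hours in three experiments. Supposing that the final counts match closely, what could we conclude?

An assay agent that acts on its subject can give a false baseline. Bafilomycin, for instance, is used to measure cellular recycling but also boosts one of its starting signals. Similarly, DC3000 can conceal mature leaves' stronger basal resistance, probably through coronatine's suppression of salicylic acid defenses. Evidence across labs is mixed, so anyone claiming equal basal resistance should check with a coronatine-deficient mutant.

But that error arises only when the bacterium stands in for something else. You're asking about susceptibility to this very strain, and its suppression of defenses is part of the answer.

Wild-type counts are therefore the right measure, and you can proceed as planned. Calculate the young-minus-mature difference in log₁₀ CFU/cm². If its confidence interval is narrow and includes zero, conclude that both ages support similar growth of infiltrated DC3000 under your conditions.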